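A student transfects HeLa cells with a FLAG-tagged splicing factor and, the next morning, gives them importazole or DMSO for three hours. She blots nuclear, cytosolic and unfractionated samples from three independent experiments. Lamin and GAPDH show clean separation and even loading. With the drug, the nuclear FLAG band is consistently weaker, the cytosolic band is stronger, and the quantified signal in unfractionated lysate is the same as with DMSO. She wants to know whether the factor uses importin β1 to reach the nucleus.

**1. When can a weaker nuclear band exaggerate an import defect?**

It does so when the cells contain less of the protein overall. Importazole can lower the abundance of transiently expressed proteins within three hours, weakening both fractions. Nuclear loss must then exceed the general decline, estimated with a non-nuclear protein bearing the same tag. Evidence for this decline is limited and varies between labs, so check whole lysate in your own system.

**2. Does that concern apply to her cells?**

It does not. Her unfractionated samples show that the total is unchanged, so reduced abundance cannot explain the nuclear loss. The protein has been redistributed, as the stronger cytosolic band also indicates.

**3. How should she analyse and report the blots?**

She can make the ordinary comparison. She divides nuclear FLAG by lamin and cytosolic FLAG by GAPDH, then compares drug with DMSO within each experiment. A reproducible nuclear fall with a cytosolic rise supports import through importin β1, and no correction for abundance is needed.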